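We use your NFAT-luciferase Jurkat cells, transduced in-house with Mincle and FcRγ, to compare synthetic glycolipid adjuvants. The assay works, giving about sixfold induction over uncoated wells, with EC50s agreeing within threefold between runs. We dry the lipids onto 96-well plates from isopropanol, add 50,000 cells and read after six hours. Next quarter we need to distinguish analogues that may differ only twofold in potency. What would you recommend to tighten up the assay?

I'd start by running a reference glycolipid on every plate and reporting potency relative to it. Much of the threefold drift between runs should cancel in that ratio, making twofold differences a realistic target.

Coating is probably your largest remaining variable. Make single-use stocks in glass, check that they dissolve fully, and verify concentrations by quantitative NMR if you weigh small amounts. Dilute in isopropanol, add a constant volume, such as 20 µl, with pre-wetted tips, and dry plates level under identical conditions, using one plate lot.

Run 10 to 12 twofold dilutions in triplicate, widening the outer steps if needed to reach both plateaus. Prepare independent dilution series, vary compound positions between runs, and avoid the outer wells where the layout allows. Put your closest competitors on the same plate.

For the cells, make one large bank, keep to a narrow passage window and harvest below about 1 million per ml. Check surface Mincle by flow, and sort if expression is broad or drifting. Keep your 50,000 cells and six hours, with one serum lot. Bring plates and luciferase reagent to room temperature and fix the delay before reading.

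Fit four-parameter curves with shared slope and plateaus where the data support it, then average log potency ratios across days and report 95% confidence intervals. If an analogue has a different maximum or slope, report its EC50 and maximum separately, since one ratio would mislead.

Before next quarter, test the reference as blinded samples at 50%, 100% and 200% strength on three or four days. If the SD of the log10 ratios is around 0.1, four independent runs should resolve twofold, whereas at 0.2 you will need about six to eight. If scatter stays high, compare it with a soluble stimulus such as ionomycin plus PMA. Tight replicates there point to coating, while scatter in both points to cell dispensing or reading.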